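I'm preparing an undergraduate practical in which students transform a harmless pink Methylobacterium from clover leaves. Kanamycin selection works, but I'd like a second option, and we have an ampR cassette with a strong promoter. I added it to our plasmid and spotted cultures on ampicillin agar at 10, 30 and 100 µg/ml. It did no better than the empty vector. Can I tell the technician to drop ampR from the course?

Markers are usually judged on their namesake antibiotic in agar, but that overlooks genes that work with a related drug or in liquid. Keep ampR for now. Compare it with the empty vector using carbenicillin and ampicillin individually, on plates and in broth. Try 0.5, 1, 5, 10, 15, 20, 25, 35 and 50 µg/ml, going higher if the control survives. Add steps below any shared cutoff, as selection may span less than twofold. If some dose permits only ampR growth, confirm it with new transformants and a no-DNA plate before teaching with it.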